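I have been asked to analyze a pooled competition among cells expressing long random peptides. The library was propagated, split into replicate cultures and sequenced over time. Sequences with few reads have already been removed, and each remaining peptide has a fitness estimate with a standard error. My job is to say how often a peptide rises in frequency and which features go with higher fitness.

Libraries are made by copying, and copying introduces mutations, so one founder can become many almost identical sequences that survive filtering and enter every replicate. Treating them as independent would let that founder sway my results and exaggerate their precision. I will therefore group sequences by mismatch count, using single linkage and a cutoff within a stable range. From each family I will keep the most precisely measured member, then calculate the hit rate and interval over families. Regressions will use family means, weighted by each family's summed 1/SE².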